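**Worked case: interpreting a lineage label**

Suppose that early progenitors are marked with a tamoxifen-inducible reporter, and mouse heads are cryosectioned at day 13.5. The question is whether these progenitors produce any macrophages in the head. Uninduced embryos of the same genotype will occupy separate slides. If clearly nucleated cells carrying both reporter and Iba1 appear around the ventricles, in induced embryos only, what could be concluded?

Reporter leakiness is the usual worry, but the blank uninduced embryos would answer it.

A less familiar concern is that some of these cells sit on a free surface during processing. Liquids can strip weakly held objects and deposit them elsewhere, corrupting both counts and maps. Ventricular surface macrophages suffer this in slide-mounted cryosections, which is why their density and position are measured in thick vibratome slices, re-embedded in agarose before staining.

For that to mislead us, the conclusion must depend on how many cells there are or exactly where they lie. This one depends on neither. Losing cells cannot create a labelled macrophage, and one that has drifted across the section still came from that head. Use the cryosections as planned, and conclude that the marked progenitors do produce head macrophages.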